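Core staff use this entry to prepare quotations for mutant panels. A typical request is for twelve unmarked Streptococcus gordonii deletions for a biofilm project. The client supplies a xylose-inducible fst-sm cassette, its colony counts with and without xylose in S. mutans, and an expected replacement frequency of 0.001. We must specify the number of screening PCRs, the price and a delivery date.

A quotation based on those counts could budget a few PCRs per mutant when thousands would be needed.

1. Sequence the cassette. XylR(A7T) selects about a thousandfold in S. gordonii and XylR(A7S) barely at all, although they match in S. mutans.
2. Compare variants at the client's loci in the client's strain, since that expectation rests on one strain. Measure R as uninduced over induced CFU/mL.
3. Budget ln(0.05)/ln(1 − p) PCRs per mutant for 95% success, with p = 0.001/(0.001 + 1/R).
4. If R is near one, change variants before committing to a date, because selection has failed.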